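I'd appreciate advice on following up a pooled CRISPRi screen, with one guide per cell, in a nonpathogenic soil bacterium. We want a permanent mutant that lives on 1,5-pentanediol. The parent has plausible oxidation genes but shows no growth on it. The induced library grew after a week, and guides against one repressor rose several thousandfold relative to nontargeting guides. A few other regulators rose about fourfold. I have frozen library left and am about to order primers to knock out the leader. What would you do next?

I would choose a second repressor and build the double knockout alongside both singles. Your nontargeting cells were not growing, so a week of slow division is enough to explain the leader's rise. With one guide per cell, you also never saw what happens when two repressors are lost. One of those fourfold hits could control the step that still limits your leader.

First, regrow the library on pentanediol, an ordinary control carbon source, and related compounds such as butanediol and hexanediol. Include relatives that the parent uses well and others it uses badly.

Calculate log2(final abundance/initial abundance), center it on the nontargeting guides, and combine guides by gene. Shortlist every regulator above 1 on pentanediol with a t-score above 4, or comparably firm support in your software. Give priority to those that rise sharply on a relative but stay flat on the control.

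Next, look at their neighboring operons and what their homologs regulate. Catabolic neighbors that drop where the regulator rises are likely targets. Ideally, the partner and leader would govern different stages of oxidation. Remember that guides can also silence downstream genes. Work out the enzymes from substrates the parent grows on, since the leader's takeover may flatten their pentanediol scores.

Then make all three in-frame deletion strains together, leaving unsupported hits for later. Finish the double even if the partner knockout does nothing, because that is expected while the other repressor still blocks the route.

Run replicated curves with the parent on every diol, and choose by lag, rate, and final density, watching for losses on neighboring substrates. If your eventual feed is a mixture, measure each compound's depletion too. Keep the single-substrate tests, as one diol may induce enzymes for another.

Deletions cannot provide a missing enzyme, and there is little evidence on how often these pairs pay off. If either single matches the double, use it.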